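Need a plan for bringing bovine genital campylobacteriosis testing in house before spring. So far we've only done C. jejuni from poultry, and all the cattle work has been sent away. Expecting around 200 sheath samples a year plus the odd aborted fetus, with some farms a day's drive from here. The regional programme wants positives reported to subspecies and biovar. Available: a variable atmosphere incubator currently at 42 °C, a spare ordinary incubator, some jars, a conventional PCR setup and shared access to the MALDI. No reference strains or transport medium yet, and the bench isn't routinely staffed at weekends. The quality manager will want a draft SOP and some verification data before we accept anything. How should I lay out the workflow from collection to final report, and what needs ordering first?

I'd culture at 37 °C, confirm by MALDI and PCR, and refer positives for typing until yours is verified. Order reference strains first (both subspecies, both biovars and C. sputorum), then Lander's transport enrichment medium, Skirrow agar, gas sachets, primers and biotyping media. Use jars in the spare incubator, leaving 42 °C for poultry.

1. Collect sheath scrapings Monday to Wednesday, inoculate transport medium on farm and ship unchilled overnight. From fetuses, take abomasal contents, lung, liver and placenta.
2. Enrich for three days, then plate on Skirrow and through a 0.65 µm filter onto blood agar. Plate fetal samples directly. Avoid your poultry media, which can inhibit C. fetus.
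3. Incubate microaerobically, ideally with hydrogen, with a control in every jar. Read at three and up to seven days, scheduling around weekends.
4. Confirm species by MALDI and nahE PCR, then freeze isolates.
5. Identify subspecies venerealis by nahE plus ISCfe1 PCR (ISC2 primers). Tolerance of 1% glycine suggests subspecies fetus but can mislead, so refer disagreements.
6. Biotype venerealis isolates in cysteine medium with lead acetate strips, where blackening means intermedius. Read at three and five days (Friday setup avoids weekends), since slow H2S producers can pass for biovar venerealis at three. Check remaining negatives by L-cysteine transporter PCR (intermedius 714 bp, venerealis 310 bp).
7. Report species first, then subspecies and biovar, stating method and incubation time.

For verification, agree acceptance criteria beforehand, then test spiked sheath dilutions held for 24 and 48 hours, a blinded isolate panel (comparing both strip readings with PCR) and 20 to 30 samples split with your current laboratory.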